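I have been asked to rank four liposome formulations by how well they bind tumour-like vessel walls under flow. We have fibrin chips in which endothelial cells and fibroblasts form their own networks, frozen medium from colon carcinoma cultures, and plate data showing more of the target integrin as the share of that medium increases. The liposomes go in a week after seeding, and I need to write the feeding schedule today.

My ranking depends on liposomes reaching the walls. Half or more conditioned medium would boost the target, but it distorts networks enough that poor delivery could pass for poor binding. I will use about one-third from 48 hours, having stopped supplemental VEGF and FGF at 24 hours, controls included, because that dose worked with that timing.

Some labs get open unconditioned networks without stopping them, so I will pilot both schedules, with and without conditioning. The dose evidence is thin, so day-seven passage of 70 kDa dextran will settle my final fraction.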